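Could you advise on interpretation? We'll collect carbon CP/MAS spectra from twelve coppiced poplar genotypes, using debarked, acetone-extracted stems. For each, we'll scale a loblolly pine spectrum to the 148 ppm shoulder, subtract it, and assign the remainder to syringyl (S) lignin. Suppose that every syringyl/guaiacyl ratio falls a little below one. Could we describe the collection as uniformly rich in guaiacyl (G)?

Your calculation assumes that a pattern taken from one group holds in another. Where the groups differ, that assumption tends to paint the newcomer in the old group's colours. Immunologists meet this when they judge gene-delivered antibodies by experience with HIV antibodies, which monkeys often reject. They can overestimate rejection of other antibodies, possibly because the HIV ones are unusually mutated.

Your source group is pine, with essentially no S, so a pine-like answer is just what the method might manufacture. Softwood G has its own shoulder near 153 ppm, and subtracting it probably erases some of poplar's S. You could call an S-rich collection G-rich and overlook useful variation.

So neither "uniformly" nor "rich in guaiacyl" would follow. Subtraction can roughly halve S/G and squeeze genotypes together, although their approximate order survives. Reanalyse with three peaks, for S at 153 ppm and G at 148.5 and 146.5 ppm. Fit one typical spectrum, allowing positions about 0.1 ppm of movement, then freeze everything except amplitudes for the whole set. From the areas, calculate A(153)/[A(148.5) + A(146.5)]. Not every lab finds the same bias, so compare both calculations with HSQC on a high, a middling and a low genotype before describing the collection.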